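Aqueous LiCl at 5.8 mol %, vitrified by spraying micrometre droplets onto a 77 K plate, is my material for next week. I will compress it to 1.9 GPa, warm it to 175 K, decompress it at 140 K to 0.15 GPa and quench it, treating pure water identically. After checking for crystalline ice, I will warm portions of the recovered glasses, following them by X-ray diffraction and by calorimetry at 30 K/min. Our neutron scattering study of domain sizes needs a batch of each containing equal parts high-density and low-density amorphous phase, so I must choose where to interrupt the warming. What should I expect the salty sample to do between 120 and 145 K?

Pure water should behave simply, with its high-density glass converting abruptly at roughly 130 to 140 K. Heat is released, and a low-density diffraction halo grows at the expense of the original one. Can the salty glass do the same?

How much of its water is free to rearrange? At 5.8 mol %, there are 94.2/5.8, or about sixteen, molecules per LiCl. Lithium holds about four and chloride about six, leaving roughly six, nearly all touching a hydration shell. A low-density domain needs an extended tetrahedral network, so ions would have to move aside first.

Could they have done that during preparation? Micrometre droplets vitrify within about a millisecond, largely preserving the mixture. Annealing at 175 K allows some movement, but 1.9 GPa favours dense water, which accommodates salt well. At 140 K, the remaining 0.15 GPa should still hold it in the dense state. I therefore doubt that pools of pure water form beforehand.

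What moves during the final warming, then? Hydrogen bonds rearrange locally, and the compressed glass gradually expands as it approaches its glass transition near 140 K. The whole interval lasts only fifty seconds at 30 K/min, leaving little time for segregation in so viscous a material. Ice is also unlikely to interfere, since it too must exclude salt and should appear at higher temperatures. The real risk is mistaking a halo that has shifted halfway for a half-converted mixture, when it represents one glass of intermediate density.

I expect, with fair confidence, continuous relaxation between 120 and 145 K: one halo drifting to lower angle, weak, broad heat release and perhaps the glass transition onset, without a sharp conversion, though experimental results on whether such glasses relax or truly convert are mixed. There would then be no interruption temperature giving equal parts of two phases. Choose that point for pure water only, and withhold the salty batch from the domain study unless diffraction on interrupted portions shows two halos exchanging intensity at nearly fixed positions.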